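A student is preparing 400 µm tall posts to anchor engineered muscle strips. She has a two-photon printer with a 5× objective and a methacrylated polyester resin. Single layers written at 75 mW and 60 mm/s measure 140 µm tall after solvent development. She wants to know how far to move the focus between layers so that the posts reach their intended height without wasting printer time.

**What should she do before choosing a value?**

She should print and develop full-height blocks, 100 × 100 × 400 µm, at spacings from 10 to 130 µm in 10 µm increments. She repeats this at several powers and speeds, keeping her production line spacing, substrate treatment and wash. After imaging from the side, she picks the widest spacing that consistently leaves undistorted blocks close to 400 µm.

**Why not use three layers 130 µm apart, since 2 × 130 + 140 = 400?**

That sum assumes the joints withstand solvent. The layers probably meet only at weakly cured margins, so posts may shrink, bend or vanish despite overlapping. Usable spacing can be around a fifth of what one layer suggests. The ratio comes from a single resin and lens, and her blocks will show whether it applies.

**Which settings fix poor blocks, and which save time?**

If single layers survive the exposure, she should tighten the spacing first. Added power tends to add height without soundness, and slowing down is unlikely to help. Intact but overly tall blocks suggest overcuring. Once spacing is settled, she saves time by raising scan speed while blocks still develop properly.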